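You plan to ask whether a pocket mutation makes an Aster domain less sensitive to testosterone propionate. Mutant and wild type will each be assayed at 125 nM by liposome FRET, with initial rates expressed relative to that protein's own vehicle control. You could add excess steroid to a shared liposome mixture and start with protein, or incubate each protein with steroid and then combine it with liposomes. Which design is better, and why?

Model answer: The mutant may be a slower carrier to begin with, but normalising to its own control allows for that. The more serious issue is that one design begins measuring while the inhibitor is still being shared out among compartments. A lipophilic ligand loaded onto a protein in water tends to spread into any membrane added later. Until it has done so, the rate reflects the sample's history, and two targets of different sensitivity can look equally silent.

Here, excess steroid could fill both the wild-type and the mutant pocket in buffer, and would probably move into the liposomes only after mixing. Both initial rates might be close to zero, so a mutation that really weakens inhibition could be dismissed as having no effect.

The first design is better. An Aster domain preincubated with excess steroid shows a delay that increases with dose, after which transfer is rapid, so its initial rate exaggerates sustained inhibition. When steroid meets the liposomes first, transfer starts almost at once. Inhibition is incomplete in both orders, which means that residual transfer by the mutant is not in itself evidence of resistance.

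Incubate several steroid doses for two minutes with donors and acceptors at 8 µM lipid each, then add protein. Record for at least ten minutes, confirm that neither protein lags, subtract protein-free slopes, and compare 1 − v(compound)/v(vehicle) between mutant and wild type at each dose.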